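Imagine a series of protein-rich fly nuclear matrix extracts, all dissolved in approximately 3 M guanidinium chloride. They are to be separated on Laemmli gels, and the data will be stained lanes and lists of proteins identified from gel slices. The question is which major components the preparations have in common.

The standard reasoning says that guanidinium precipitates SDS, so it must be removed. That wrongly equates a precipitate with a failed separation. Detected protein equals input multiplied by the fraction recovered, and a qualitative profile requires only that this product be large enough. For these extracts, it is.

Therefore, level the salt at 3 M, boil in Laemmli buffer and start at 80 V. When precipitate has collected and the front enters the stack, cut the power, flush the wells, exchange the buffer and restart.

Good lanes do not reveal the fraction recovered. Measure recovery when amounts matter, and for shared components, skip cleanup.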